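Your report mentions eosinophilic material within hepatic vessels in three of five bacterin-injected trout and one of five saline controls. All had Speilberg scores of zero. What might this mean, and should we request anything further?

Most likely it is plasma protein or blood that clotted around the time of death, both of which stain pink and are common in fish liver sections. Its presence in a control fits that, and three of five versus one of five is too small a difference to attribute to treatment.

The alternative worth excluding is fibrin thrombi, since bacterial components can provoke systemic inflammation and clotting. Even plain bacterin may do this in trout, though that is unproven. Speilberg scores of zero do not rule it out, because they mainly grade adhesions. They also miss fluid and isolated pigment, so check any necropsy notes or photographs for both.

I would request a blinded review of all ten livers, with Martius scarlet blue (which stains fibrin red) on the existing blocks and a count of affected vessels per fish. Plasma looks smooth and uniform, with healthy tissue around it. True thrombi tend to be fibrillar or layered and attached to the wall, sometimes with endothelial damage or nearby necrosis. Postmortem clots also contain fibrin, so attachment and tissue injury count for more than staining alone. Add Congo red for amyloid only if the material lies within or outside the vessel walls.

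If head kidney, injection-site fat, heart, spleen or gill were saved, have those stained and examined too, as thrombi in several organs would suggest a systemic reaction. Unvaccinated trout can have fibrin deposits, so compare location and frequency with controls sampled at the same time. Also check whether the groups differed in bleeding or time to fixation.

If the material is unattached and the tissue healthy, with no excess fibrin over controls, record it as incidental and stop there. If thrombi are confirmed or doubt remains, sample ten to fifteen fish per group a few days after injection and again at the original interval, fixing tissues immediately.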